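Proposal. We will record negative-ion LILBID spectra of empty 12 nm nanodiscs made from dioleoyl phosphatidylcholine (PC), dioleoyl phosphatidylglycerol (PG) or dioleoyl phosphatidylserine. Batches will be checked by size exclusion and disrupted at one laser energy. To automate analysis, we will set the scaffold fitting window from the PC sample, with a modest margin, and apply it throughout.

Review. One sample stands in for chemically different ones here. That fails when they differ in whatever governs attachment, which is probably the contacting surface more than the most polar group. Scaffolds mainly touch tails, and counts do not always transfer: smaller discs retain less, and short saturated PG falls by nearly half while PC stays high.

Such a mismatch requires different disc sizes or a move away from dioleoyl chains, and this proposal has neither. With these chains, anionic and hydrogen-bonding headgroups add no retention, and all three lipids leave about twenty molecules per monomer. Their masses are also similar. Use the single window as proposed.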